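Calipers closed on a mouse's cheek can register a tumour of 100 cubic millimetres where there is almost none. Small tumours there sit inside muscle, and the instrument spans both. Repeating the reading simply measures the muscle again, and it takes imaging to tell how much is growth. A measurement can thus be named for something that contributes very little to it.

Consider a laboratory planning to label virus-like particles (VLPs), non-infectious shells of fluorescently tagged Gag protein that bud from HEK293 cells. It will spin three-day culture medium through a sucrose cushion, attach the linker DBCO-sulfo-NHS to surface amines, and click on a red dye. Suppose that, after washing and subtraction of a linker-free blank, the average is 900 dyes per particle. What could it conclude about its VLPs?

This reading, too, takes in the target's surroundings, and whatever they contribute is added to the target's account. The muscle here is a population of extracellular vesicles, membrane sacs that cells shed and that sediment with VLPs. The blank cannot remove their contribution, because their labelling also needs the linker. The laboratory could declare success with mostly dark VLPs.

A common birthplace does not make the two equally reactive. Vesicles can be a quarter of the particles yet hold nearly all the dye, probably because their membrane proteins differ, while only about one VLP in twenty is detectably labelled.

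Before concluding anything, the laboratory should identically label vesicles from matched cultures transfected without Gag. If their dye load, multiplied by the preparation's fraction of Gag-free particles, approaches 900, vesicles alone could explain the result. It should then image both colours and count how many Gag particles are actually red.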